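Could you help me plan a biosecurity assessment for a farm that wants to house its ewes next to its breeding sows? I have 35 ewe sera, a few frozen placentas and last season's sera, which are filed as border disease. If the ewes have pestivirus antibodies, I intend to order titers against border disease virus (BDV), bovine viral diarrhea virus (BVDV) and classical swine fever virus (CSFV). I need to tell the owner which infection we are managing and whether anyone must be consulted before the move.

The usual approach is to test one strain of each virus and build the advice on the highest titer, but that can hide the result that matters most beside a pig herd. Ewes infected with the Italian ovine pestivirus, a distinct relative of CSFV, typically neutralize genotype 2 CSFV at titers in the thousands and genotype 1 only in the tens. BDV generally beats genotype 1, so you could end up writing a border disease plan for the wrong virus.

That pattern is known in pregnant ewes some six weeks after experimental infection with one isolate, using subgenotype 2.3 strains. It isn't established for older infections, which yours may be, but with the virus unidentified you should proceed as follows.

1. Ask a laboratory authorized for live CSFV to include genotype 2, either Diepholz or Catalonia01, alongside genotype 1, BDV and BVDV. Request the ovine virus too, if available. Above all, have these in the first run. Following up only high genotype 1 titers would pass over the ewes you need to find.

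2. Request endpoint titers, with the two genotypes listed separately.

3. Suspect a CSFV-related infection wherever genotype 2 or ovine virus titers are well above those for BDV and BVDV. The panel won't reliably tell you whether it is the ovine virus or CSFV, since genotype 2 titers can equal or exceed those against the infecting virus.

4. Take such results to the veterinary authority for CSFV exclusion, and have the placentas tested by an RT-qPCR specific for the ovine virus. A CSFV E2 antibody ELISA or a cross-reacting CSFV RT-qPCR will not decide the matter, because the ovine infection turns those positive too.

5. Recheck several of last season's sera against genotype 2 and BDV at matched virus doses, beside a control serum from a sequence-confirmed BDV infection. If yours clearly prefer genotype 2 and the control doesn't, suspect mistyping.

Write the assessment once the full panel is back, and if it points to a CSFV relative, call the authority before advising on the move.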